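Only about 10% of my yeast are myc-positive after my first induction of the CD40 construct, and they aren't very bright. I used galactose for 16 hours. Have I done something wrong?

Probably nothing serious. Some cells always stay negative, but 40 to 80% positive is more typical, and 16 hours is on the short side. I'd suspect these causes, in order:

1. The induction conditions may not suit CD40, which is disulfide-rich and may fold better slowly. Try 20°C and sample at 24 and 48 hours.
2. The starter may have been overgrown, or glucose carried over and repressed the promoter. Grow a fresh colony in selective glucose medium to OD600 2 to 5, wash, and resuspend at 0.5 to 1 in selective medium with 2% galactose.
3. The staining may be weak. Use fresh antibodies, starting around 1:100 for a million cells, and gate against uninduced yeast.
4. The construct may display poorly. Check the sequence and reading frame, and that CD40's own signal peptide and transmembrane segment are absent. An annotated ectodomain can also end in a short hydrophobic stretch beyond the fold, which can dim both tags, probably by trapping the fusion inside the cell.

The quickest way to separate these is to induce a known good clone alongside and stain both for myc and, if your vector has it, HA. If the control is also dim, fix the induction or staining. Strong HA with weak C-terminal myc suggests clipping, while weakness in both tags for CD40 alone points to folding or secretion.

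If it stays low, try the opposite Aga2p fusion orientation or adjust the domain boundaries. Trimming may not help CD40, so compare versions with and without any hydrophobic tail, keeping all the structural cysteines. Check CD40L binding too, since modest display of folded protein may be enough.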